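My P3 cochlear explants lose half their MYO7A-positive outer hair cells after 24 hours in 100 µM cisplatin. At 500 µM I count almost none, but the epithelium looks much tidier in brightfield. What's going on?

My best bet is that the hair cells at 500 µM are still there but have lost their MYO7A staining, probably because cisplatin blocks protein synthesis. Apoptosis may need new protein too, which would explain the tidy rows. At 100 µM hair cells really die, and supporting cells extruding and engulfing them make the epithelium look messy.

Less likely, dead cells remain in place because cleanup has stalled, or they have already been cleared and the surface has sealed over.

Add phalloidin and DAPI to your existing samples and take z-stacks through the whole epithelium. Count a hair cell wherever a bundle or cuticular plate sits above an intact nucleus, however faint its MYO7A. Recount 100 µM too, since fading can precede death. Condensed or fragmented nuclei indicate dying cells, but check the layer in side views, because high doses can kill supporting cells beneath intact hair cells. Missing nuclei with actin scars mean the cells have been cleared.

Next time, run 50, 100, 200 and 500 µM, fix at 8 and 24 hours, and add cleaved caspase-3, plus SOX2 to follow the supporting cells. Give parallel explants 24 hours without drug, which should restore MYO7A if I'm right, though that won't prove lasting survival. Give a spare explant propidium iodide before fixation to check membrane integrity, and rinse well before fixing. If you simply need a damage model, stay near 100 µM, since partial loss leaves room to see both protection and worsening.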